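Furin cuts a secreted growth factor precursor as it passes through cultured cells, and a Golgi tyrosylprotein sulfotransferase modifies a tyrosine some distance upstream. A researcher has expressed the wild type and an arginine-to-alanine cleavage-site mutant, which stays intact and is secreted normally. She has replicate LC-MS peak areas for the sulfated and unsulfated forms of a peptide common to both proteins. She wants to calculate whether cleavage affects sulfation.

Each peak area equals the amount of peptide recovered, multiplied by the fraction in that form and by its detection response. The quantity F = sulfated area / (sulfated area + unsulfated area) therefore cancels recovery. With identical peptides and instrument settings, response differences and sulfate loss affect both constructs alike, so F is comparable between them.

The difference D = F(mutant) − F(wild type) contains the effect of losing cleavage plus any separate effect of the substitution. That second term is a particular danger when the cutting enzyme also makes the modification, as OGT does on HCF-1. An uncleavable site can then probably trap the modifying enzyme, so docking mutants and deletions are needed.

Here furin cuts and a different enzyme sulfates. The sulfotransferase does not dock at the furin site, so that route to an artifact is absent and the existing mutant is appropriate.

Calculate F for each replicate, including all wild-type species carrying the peptide, and report D with a confidence interval. A clearly negative D supports cleavage promoting sulfation, a positive D supports inhibition, and a narrow interval around zero indicates little effect.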